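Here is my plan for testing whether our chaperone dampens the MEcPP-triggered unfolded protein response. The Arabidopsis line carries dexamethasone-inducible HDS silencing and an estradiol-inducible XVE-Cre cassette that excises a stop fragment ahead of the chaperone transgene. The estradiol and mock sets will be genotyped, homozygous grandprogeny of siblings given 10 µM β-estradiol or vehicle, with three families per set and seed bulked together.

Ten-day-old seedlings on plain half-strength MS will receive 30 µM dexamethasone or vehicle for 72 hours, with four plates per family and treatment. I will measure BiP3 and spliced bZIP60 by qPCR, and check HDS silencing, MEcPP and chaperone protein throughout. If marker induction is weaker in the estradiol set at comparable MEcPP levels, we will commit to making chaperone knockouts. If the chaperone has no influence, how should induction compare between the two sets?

The seedlings you will assay are two generations removed from the estradiol, which settles the main worry. Direct exposure could affect stress responses through the compound itself, XVE activation or a burst of Cre. But any estradiol or induced Cre left in the treated plants would have to persist through two rounds of seed production and a whole intervening plant, so I expect a negligible amount to remain. The excised stop fragment has no means of replicating and should be lost too. What is inherited is the rearranged locus, which is the difference you want.

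Excision in the treated plants could have been mosaic, and leaky Cre could have removed the stop in some controls. Genotyping the descendants and measuring chaperone protein cover both possibilities. Dexamethasone should not appreciably activate the estrogen receptor domain of XVE, so it is unlikely to switch on the chaperone in your mock set during the assay. Any side effects of dexamethasone or its receptor system should be shared by both sets.

The silencing cassette could weaken over generations, or families could differ in how much MEcPP they accumulate or convert to other products. Either could imitate dampening, but you are measuring both silencing and MEcPP, and comparing at similar levels. Bulking the seed together limits differences in seed age and maternal environment, while three families per set should expose a peculiarity of any one lineage. Those families are your independent replicates, so their spread is the yardstick for a difference.

If the chaperone has no influence, I expect BiP3 and spliced bZIP60 to be induced to the same extent in both sets, each relative to its own vehicle control, within the variation among families. I am quite confident of that. Consistently weaker induction in the estradiol set at comparable MEcPP would be a sound reason to make the knockouts, so go ahead as planned.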